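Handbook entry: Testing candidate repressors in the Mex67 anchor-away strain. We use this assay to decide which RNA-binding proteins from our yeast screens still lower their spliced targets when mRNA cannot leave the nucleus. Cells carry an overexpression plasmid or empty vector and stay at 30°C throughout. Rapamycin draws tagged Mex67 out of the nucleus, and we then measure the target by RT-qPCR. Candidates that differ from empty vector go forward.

Rapamycin avoids heat shock, but it still traps mRNA beside the nuclear exosome. Degradation there can empty the control and make a real repressor look inactive.

1. Delete RRP6 in the anchor-away strain to stabilise retained RNA. Keep the parent for comparison.
2. Sample empty-vector cells before rapamycin and at 15, 30, 60 and 120 minutes. Choose the earliest time when old cytoplasmic mRNA has largely decayed and ample spliced RNA remains, because you need room for a severalfold drop.
3. Confirm retention by in situ hybridisation, since the block must hold in the new strain.
4. Measure spliced and unspliced RNA separately against SCR1, because decay affects both.
5. Calculate 1 − S(construct)/S(empty vector) from normalised spliced RNA in matched samples. Compare it with untreated cells, since repression may predate the block.
6. Reject no candidate whose control is barely detectable, because that result is uninformative.

Applying this to anchor-away is an inference from mex67-5, and findings vary between labs. Check that the deletion raises your blocked control and that a known repressor, if available, lowers it again.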